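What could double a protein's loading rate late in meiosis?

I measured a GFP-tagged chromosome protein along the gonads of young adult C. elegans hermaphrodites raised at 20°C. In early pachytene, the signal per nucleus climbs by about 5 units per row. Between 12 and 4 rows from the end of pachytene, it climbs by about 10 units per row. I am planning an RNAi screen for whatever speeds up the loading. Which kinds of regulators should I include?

Put both slopes on a time axis before choosing any genes, because your numbers may not show faster loading at all. Comparing slopes per row assumes that every row represents the same time, as in the usual rule of one row per hour. In fact, nuclei advance at about 1.2 rows per hour in early pachytene, 0.79 from 20 rows before its end, and 0.57 over the last 12.

Use signal per hour = signal per row × local rows per hour. Your early slope becomes 5 × 1.2 = 6 units per hour, and your late slope becomes 10 × 0.57 = 5.7. Steady accumulation would produce your profile, simply because late nuclei spend twice as long in each row.

Those speeds come from small samples in one background, so they cannot exclude a modest change. To measure yours, photoconvert three rows of Dendra2-H2B nuclei at 405 nm, let the worms recover for ten hours, and divide the shift of the band's center by that interval. Use five or more gonads per region and repeat independently. Screen only if a difference remains in units per hour.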